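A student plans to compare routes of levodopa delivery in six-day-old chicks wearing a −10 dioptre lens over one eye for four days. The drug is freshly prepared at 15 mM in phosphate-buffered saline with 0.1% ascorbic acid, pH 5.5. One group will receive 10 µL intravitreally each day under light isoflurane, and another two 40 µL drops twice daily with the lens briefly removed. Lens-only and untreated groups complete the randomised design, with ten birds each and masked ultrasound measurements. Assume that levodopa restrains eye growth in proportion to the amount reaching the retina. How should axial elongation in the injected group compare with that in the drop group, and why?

I'll begin with the doses, since equal concentrations hide unequal amounts. The injection supplies 150 nmol daily, while 160 µL of drops supplies 2,400 nmol, sixteen times more. The drops would therefore need to deliver roughly 6% of their dose to the back of the eye to compete. Most of a 40 µL drop will spill or drain from a chick's eye, and the rest faces surface barriers and clearance by blood and aqueous flow. My rough estimate is that well under 1% reaches the retina, whereas the injection sits directly beside it.

I also wonder what else differs between the groups. Only the injected birds receive anaesthesia and repeated punctures, which can themselves slow eye growth, and the lens-only group won't cancel that. I would expect a modest effect in the same direction as the drug, exaggerating the gap without reversing it.

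The drop group gets extra moments without the lens, and unobstructed vision does counter lens-induced myopia. However, substantial protection takes tens of minutes or more daily, so a minute or two of handling should contribute little.

I expect the injected eyes to elongate less than the drop-treated eyes, because much more levodopa reaches their retinas despite the smaller dose. The drop group should lie between the injected and lens-only groups, possibly close to the latter under the stated proportionality. Vehicle groups for each route would be needed to say exactly how much of the gap is due to the drug.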